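Gas stoves add little organic carbon to city air, but their emissions can be rich in certain marker compounds. Leave gas out of a model that apportions pollution, and the share blamed on garbage burning can climb with hardly any loss of fit, probably because those markers must be explained somehow.

A fitted free energy curve suffers comparably when its noise level is pinned to sampling error. Other discrepancies have nowhere to go, so the curve develops false ripples. In each case, a restriction in one place becomes a distortion in another.

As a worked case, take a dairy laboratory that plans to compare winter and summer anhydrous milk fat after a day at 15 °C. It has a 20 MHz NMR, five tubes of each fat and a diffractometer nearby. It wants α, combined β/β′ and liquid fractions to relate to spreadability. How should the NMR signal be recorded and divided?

Dividing it requires a predetermined list of overlapping shapes, and anything missing will be shared among those listed. One damped sinc for β/β′ would be the incomplete source list, with the α Gaussian standing in for garbage burning. Spreadability might then be attributed to α that isn't there.

In cocoa butter, one function per phase can misassign a quarter of the signal to α, probably by this route. For milk fat, that is a suspicion to test. Record 100 µs of free induction decay and a CPMG train spanning the liquid decay. Whereas the simulator simply frees the noise, here only non-negative amplitudes are freed, across restricted ranges. Start with α Gaussians at 11–13 µs, β/β′ sincs at 0.145–0.190 rad/µs plus 17–45 µs exponentials, semisolid at 50 µs–2 ms, and liquid beyond. Run diffraction on both fats at 15 °C. If these cocoa butter windows suit milk fat, the two methods should agree on the dominant class.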